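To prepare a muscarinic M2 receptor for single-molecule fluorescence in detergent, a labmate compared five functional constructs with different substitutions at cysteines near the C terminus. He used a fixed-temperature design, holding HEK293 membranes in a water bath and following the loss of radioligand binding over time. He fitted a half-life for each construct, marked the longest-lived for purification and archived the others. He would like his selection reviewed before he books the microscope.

The archived constructs need to come back out. Measuring half-lives has the same limitation as measuring melting points when the heating is done in membranes. His favorite may have lost a palmitate whose contribution shows only in micelles, and a short-lived construct may behave much like wild type after extraction. Purifying only the favorite would never reveal a better alternative.

He can keep his kinetic design and change the material. All five constructs and wild type should be purified into the imaging detergent, with ligand and cholesteryl hemisuccinate held constant. Starting at 40–42 °C, he should find a temperature where wild type declines measurably, collect aliquots on ice and plot specific binding at each time over specific binding at zero. The slowest decay identifies the construct to test for a full session at microscope temperature.

He should also identify the acylated cysteine so that he can retain it. That takes tandem mass spectrometry of wild-type and mutant digests, prepared without reduction or alkylation and searched for cysteine plus 238.23 Da.

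How commonly the order changes is unknown, but comparing his two sets of half-lives will settle it for this receptor.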